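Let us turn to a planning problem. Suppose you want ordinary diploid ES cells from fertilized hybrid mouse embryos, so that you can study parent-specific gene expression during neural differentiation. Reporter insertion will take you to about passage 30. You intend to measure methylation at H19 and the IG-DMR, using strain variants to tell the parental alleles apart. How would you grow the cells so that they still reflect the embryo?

You might replace the MEK inhibitor of 2i with a Src inhibitor, giving a2i, see good methylation early, and carry on in serum medium. Mouse androgenetic haploid ES cells show why that is risky. In serum a2i/LIF, they gradually lose methylation at both regions. Yet when started in serum-free N2B27, their outgrowths cannot be passaged.

What works in those cells is using the two media in order. Keep feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF throughout. Derive in DMEM with 15% serum, then transfer permanently to N2B27 after one or two passages. Both regions stay methylated to about passage 60. We can't pin this on serum itself, because the basal media and supplements also differ.

For your biparental cells, the benefit has not been established, and the same goes for maternal imprints. So take this schedule as your starting point. Bisulfite-sequence both regions early, every ten passages or so, and after reporter insertion. Differentiate the clones whose paternal alleles remain methylated and whose maternal alleles remain unmethylated.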